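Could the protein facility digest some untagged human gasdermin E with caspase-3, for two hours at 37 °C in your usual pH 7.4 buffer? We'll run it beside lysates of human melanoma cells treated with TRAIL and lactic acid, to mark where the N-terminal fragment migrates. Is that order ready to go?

Your digest and your cells will differ in acidity, and a change of conditions can reorder enzymes with different preferences. Indeed, caspase-8 cuts gasdermin E weakly in our sort of buffer but markedly better at pH 6.5, and appears to bypass caspase-3 in acidified cells. Anyone judging its contribution would need to cover the pH range those cells reach.

For that to mislead you, though, your answer would have to depend on which enzyme cuts, or how fast. You need only a band position. Both caspases cut at Asp270, so the fragment is the same even if caspase-8 does all the work in your cells. We'll run the digest as ordered, and you can load it beside your lysates.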